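When unlike things are tested at one setting, each result reflects both ability and distance from preferred conditions.

Lung alveolar cells illustrate this. Those taken from tissue need fibroblast support, but the same fibroblasts erode the identity of alveolar cells made from stem cells. Growing both with fibroblasts therefore exaggerates the difference between them.

The pig bacterium Brachyspira hyodysenteriae supplies another example. In equally dilute cultures, certain isolates destroy far fewer red cells than a reference strain, yet they catch up in denser cultures. The reason is unknown, but again standardisation produces an apparent deficiency.

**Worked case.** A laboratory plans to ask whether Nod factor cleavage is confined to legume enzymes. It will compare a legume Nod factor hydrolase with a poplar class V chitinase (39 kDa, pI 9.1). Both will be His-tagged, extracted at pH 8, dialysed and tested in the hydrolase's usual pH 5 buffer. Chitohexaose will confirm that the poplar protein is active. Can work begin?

The legume enzyme, like the tissue-derived cells, receives conditions known to suit it. The poplar enzyme resembles the isolate tested at only one density, and a blank result could be mistaken for an evolutionary difference. Chitohexaose gives no protection, because a plant chitinase can cleave oligomers under this routine while its Nod factor activity goes undetected. That rests on one enzyme, with pH and stability as plausible explanations, so poplar needs checking.

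The plan should include a second preparation, since simply changing the assay buffer may not suffice. Extract and elute the poplar protein at pH 7.5. Immediately add an equal volume of glycerol, then 500 mM sodium acetate, pH 4.0, until the mixture reaches pH 7.0. Omit dialysis and rely on strong dilution to reduce imidazole. Before scoring it negative, assay it fresh with 60 µM Nod factor in 25 mM potassium phosphate, pH 7.0, for 12 hours at 37 °C.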